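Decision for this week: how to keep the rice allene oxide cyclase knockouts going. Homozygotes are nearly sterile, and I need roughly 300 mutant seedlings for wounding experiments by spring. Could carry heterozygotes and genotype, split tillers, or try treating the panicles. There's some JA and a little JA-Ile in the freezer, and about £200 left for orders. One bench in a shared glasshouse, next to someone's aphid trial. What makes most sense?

I'd carry heterozygotes and genotype, since they set seed normally and need no spraying beside the aphid trial. Only a quarter of the progeny will be mutant, so allow about 1,500 seeds for 300 usable seedlings. Ten to fifteen healthy plants should supply that, but start now, as seed to seed takes around four months with good warmth and supplementary light.

Genotyping everything would strain £200, so preselect. Rice allene oxide cyclase mutants typically have elongated coleoptiles in the light, especially red light. Check that against PCR on about 40 seedlings, then confirm only the candidates using crude DNA preps. Take that tissue at or after harvest, because clipping beforehand is itself a wound. The wild-type siblings make your best controls.

- Split tillers from your existing plants as free insurance. This keeps homozygotes alive and multiplies heterozygotes quickly, but doesn't directly give you seedlings.
- Treat panicles only as a side trial, if homozygotes are already near heading. Try your JA at around 0.5 mM with 0.05% Tween 20 daily through flowering, and bag the panicles. Any selfed seed will be entirely mutant, but the yield is uncertain. Treat in another room and avoid volatile methyl jasmonate, which could affect your neighbour's results.

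Save the JA-Ile for experiments and spend the money on primers and Taq.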